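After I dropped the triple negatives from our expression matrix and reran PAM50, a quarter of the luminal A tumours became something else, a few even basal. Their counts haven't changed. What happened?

You almost certainly changed the centring. Most PAM50 implementations subtract each gene's median across the samples supplied, then correlate each tumour with five fixed centroids. A tumour's call therefore depends on what else is in the matrix, even when its own counts are unchanged.

Triple negatives are mostly basal-like, with low oestrogen receptor signalling and high proliferation. Removing them raises the medians for ESR1, FOXA1 and other luminal genes, and lowers those for proliferation and basal genes. Every remaining tumour now looks less luminal and more proliferative. That pushes luminal A cases towards luminal B or other classes, and those with the weakest luminal signal can end up basal.

The simplest fix is to subtype the full cohort and drop the triple negatives afterwards. To confirm the cause, save the full cohort's gene medians, subtract them from the same normalised log values for the reduced set, and classify with automatic centring and scaling turned off. The original calls should return exactly. If they don't, check whether subsetting also changed the normalisation, or caused an expression filter to remove some of the 50 genes.

The original calls are the better ones, provided the full cohort had a reasonable mix. If it was already heavily ER-positive, calculate medians with the cases weighted to roughly 50 to 60% ER-positive, closer to the training population. If borderline calls depend on that choice, reclassify after centring each gene on the unweighted average of its within-subtype means, omitting Normal-like if scarce. This stops common subtypes dominating, but needs the full cohort, basals included.

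If you ever have only a selected cohort, use subgroup-specific centring, or medians from a mixed reference processed the same way. AIMS is another option because it classifies each sample independently, though its calls won't match PAM50 exactly.

For the final table, compare the calls with clinical ER and HER2 status and keep the gap between the top two correlations to identify borderline tumours. Discard any risk of recurrence scores from the reduced run too, since they use the same shifted correlations.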